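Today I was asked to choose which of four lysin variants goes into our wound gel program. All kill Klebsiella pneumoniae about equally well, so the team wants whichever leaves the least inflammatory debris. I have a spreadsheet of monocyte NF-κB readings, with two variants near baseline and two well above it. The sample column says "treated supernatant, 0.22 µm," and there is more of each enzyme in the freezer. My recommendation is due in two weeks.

I can't rank these yet. Filtering can wipe out a lysate's signal, so my apparent winners might just form aggregates that the membrane catches. That explanation is unproven, and I need to check each variant.

I'll make fresh lysates, neutralize the lysin in plating aliquots, and spread 100 µL, accepting only preparations that yield no colonies overnight at 37°C. Then I'll run whole lysate, unfiltered supernatant and matched filtrate side by side, checking monocyte viability. The filtrates will only show what processing removes. If anything is lost, the least processed samples decide my recommendation.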